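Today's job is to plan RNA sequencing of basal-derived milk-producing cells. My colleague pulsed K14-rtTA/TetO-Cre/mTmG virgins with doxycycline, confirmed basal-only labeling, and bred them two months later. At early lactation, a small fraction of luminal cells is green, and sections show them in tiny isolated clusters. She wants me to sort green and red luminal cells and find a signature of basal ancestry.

A quick comparison would attach a "basal ancestry" signature to cells that were probably luminal all along. Pregnancy can bring on doxycycline-independent luminal labeling with this driver, however specific it looked in virgins. That leak is poorly characterized, so before booking the sorter I'll measure it in never-induced mothers of identical genotype, parity and lactation day. I'll subtract their mean clones per epithelial area from the induced mean, treating mice as replicates. Without an excess, I have no evidence of a basal-derived population to sequence. With one, the green gate could still contain leak-labeled and pulse-labeled luminal lineages.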